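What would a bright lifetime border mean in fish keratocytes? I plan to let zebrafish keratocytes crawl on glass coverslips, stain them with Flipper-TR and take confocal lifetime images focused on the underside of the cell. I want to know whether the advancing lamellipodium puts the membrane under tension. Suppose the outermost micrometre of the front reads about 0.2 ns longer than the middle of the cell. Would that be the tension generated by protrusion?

A cell outline can read high in Flipper-TR images without protruding at all. On glass, bottom-plane images show a high-lifetime rim 1–2 µm wide at retracting edges of U2OS and RPE1 cells, and the rim survives actin arrest in micropatterned HeLa. It probably appears because the optical slice at the outline includes membrane curving upward, which has a longer lifetime than membrane next to glass. Your front-minus-middle value could therefore credit protrusion with something unrelated to it.

In protruding U2OS and RPE1 edges, the feature to look for is a roughly linear decline extending about 10 µm inward. Those are human lines, so check for both features in keratocytes:

1. Image sparingly, because too much light can arrest actin. The usual interval is 10 min, though you may need gentle transmitted-light frames in between to follow such fast cells.
2. Classify edges advancing faster than 0.2 µm/min as protruding and those withdrawing faster than that as retracting.
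3. Plot lifetime against distance from the outline for at least 10 µm inward from both kinds of edge.
4. Add 1 µM latrunculin A for 30 min, confirm that protrusion has stopped, and repeat the profiles in cells that stay spread.
5. Fit slopes beyond the rim. Take its width from the arrested cells or drop the outer 2 µm, accepting that any real signal in that strip goes too.

A narrow peak shared by front and rear that survives the drug is not evidence of protrusive tension. A longer slope at the front that disappears depends on actin. To describe that slope as tension you also need a calibration, since lipid composition can reverse the relationship between lifetime and tension in model bilayers.

If the retracting and arrested edges turn out flat, use your raw profiles. If they show a rim, base your conclusion on the slope beyond it.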